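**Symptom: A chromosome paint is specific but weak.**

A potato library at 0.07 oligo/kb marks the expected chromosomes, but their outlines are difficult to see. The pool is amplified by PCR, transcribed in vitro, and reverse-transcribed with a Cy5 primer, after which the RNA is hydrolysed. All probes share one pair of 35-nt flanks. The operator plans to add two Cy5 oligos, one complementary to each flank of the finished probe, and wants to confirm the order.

**Assessment:** Two secondary oligos fall short when a probe contains both strands, as a directly used PCR product does. The strands then expose four different flanks and need four secondaries. Here, reverse transcription and RNA removal leave a single strand with one shared flank pair. The two planned oligos cover every site, and their reverse complements would have no probe flank to bind.

**Action:** Place the order as planned. Make each secondary complementary to its flank, leaving out the 2 nt closest to the genomic segment, and request Cy5 at both ends. Together with the primer label, this permits up to five dyes per probe molecule.

Start with about 1 µL of probe and 1 µL of a 10 µM secondary premix in 18–20 µL of standard hybridization mixture. Denature, apply to the denatured slide, incubate overnight at 37°C, and wash routinely.

**Verification:** Use the same exposure to image a control without secondaries, and adjust amounts if background rises. Repeats that the library does not target will remain unpainted.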